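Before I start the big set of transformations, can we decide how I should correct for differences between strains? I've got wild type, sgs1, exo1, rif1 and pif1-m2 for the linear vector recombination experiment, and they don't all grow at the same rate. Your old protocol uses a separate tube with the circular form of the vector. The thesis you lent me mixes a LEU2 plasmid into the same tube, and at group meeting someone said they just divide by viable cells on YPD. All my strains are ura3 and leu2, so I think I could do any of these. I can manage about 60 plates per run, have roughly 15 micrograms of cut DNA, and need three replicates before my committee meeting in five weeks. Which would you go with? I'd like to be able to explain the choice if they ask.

I'd mix the LEU2 plasmid into the same tube. You can tell the committee that it measures uptake and survival in the very cells that received the cut DNA. A separate tube adds handling variation, and YPD counts miss differences in competence. Also, if the circular vector carries a telomere seed, it may give few or no colonies in pif1-m2, probably because Pif1 acts on the repeats.

Use about 500 ng of cut vector and 20 to 50 ng of CEN LEU2 plasmid with no telomeric sequence, harvest each strain at the same log-phase OD, and divide vector colonies by dilution-corrected Leu+ colonies. Three runs use half your DNA, and duplicate plates at two dilutions on both media take 40 plates per run.

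In the first run, add a no-DNA control and the circular vector to compare the two references. If only the circular vector fails in pif1-m2, carry on with LEU2 for every strain. Keep the raw counts too, since poor plasmid maintenance can inflate a mutant's ratio.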